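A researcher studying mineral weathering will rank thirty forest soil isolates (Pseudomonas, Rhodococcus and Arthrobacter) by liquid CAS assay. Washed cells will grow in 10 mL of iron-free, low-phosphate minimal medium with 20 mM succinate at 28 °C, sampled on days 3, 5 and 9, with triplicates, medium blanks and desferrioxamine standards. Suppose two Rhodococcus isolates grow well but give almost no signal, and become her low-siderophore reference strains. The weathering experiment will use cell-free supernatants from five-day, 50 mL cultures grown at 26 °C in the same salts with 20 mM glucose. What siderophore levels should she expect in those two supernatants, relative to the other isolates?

The prediction depends on whether a low signal belongs to the strain or to the culture in which it was measured. Poor growth is already excluded. Timing is also an unlikely explanation, because readings on days 3, 5 and 9 bracket the intended harvest. A drop of two degrees should matter little to these soil organisms, and moving to 50 mL should have a modest effect if the flasks are comparably aerated.

The carbon source is different, because the two media diverge as the cells grow. Consuming a succinate salt removes protons, and with little phosphate to buffer 20 mM substrate, the screening cultures can become distinctly alkaline. Catechol groups, which occur in some Rhodococcus siderophores, oxidise more readily under those conditions, so even a producer could read low on all three days. Glucose cultures tend to turn acidic instead. Glucose also supplies half as much carbon again and enters metabolism by another route, altering biomass, iron demand and potentially siderophore synthesis. Good growth on succinate therefore does not show that these two strains will stay quiet on glucose.

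The comparison group will move too. Many Pseudomonas isolates produce abundant pyoverdine on succinate but oxidise glucose to gluconic acids, often making less siderophore as the pH falls. After five days, former leaders could have dropped while the Rhodococcus pair has risen. Removing the cells leaves those acids in the supernatant, where they can dissolve minerals themselves. Triplicates, blanks and desferrioxamine standards make the original ranking precise without showing that it transfers.

She should consequently expect no dependable rank for these two supernatants: they could remain low, but could also match or exceed others. Reordering across the panel is likely, while failure of these particular references is a substantial risk. She should choose her references from CAS measurements on the actual five-day glucose supernatants, recording their pH and bringing the assay aliquots to a common pH before comparing them.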